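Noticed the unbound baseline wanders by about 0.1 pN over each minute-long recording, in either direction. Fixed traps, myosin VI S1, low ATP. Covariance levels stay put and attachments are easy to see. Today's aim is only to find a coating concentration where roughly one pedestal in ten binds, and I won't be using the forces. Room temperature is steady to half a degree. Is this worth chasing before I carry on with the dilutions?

No, carry on with the dilutions. A wander of 0.1 pN over a minute is ordinary for an optical trap, and it won't change whether you score a pedestal as binding. Covariance over short windows is largely blind to drift that slow, and your attachments are easy to see.

For the count itself, a few things are worth keeping consistent:

- Give each pedestal the same trial, say 30 to 60 seconds at the same actin height, and try a couple of positions before calling it empty.
- Bracket with roughly threefold dilutions and 10 to 20 pedestals each, then test about 50 at the best concentration, ideally across two chambers. At one in ten, a run of ten blanks happens about a third of the time.
- After a long blank stretch, revisit a pedestal that bound, if you have one, to confirm the dumbbell still works.

Make each dilution fresh and keep the incubation time fixed, since dilute S1 is easily lost to tube walls.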